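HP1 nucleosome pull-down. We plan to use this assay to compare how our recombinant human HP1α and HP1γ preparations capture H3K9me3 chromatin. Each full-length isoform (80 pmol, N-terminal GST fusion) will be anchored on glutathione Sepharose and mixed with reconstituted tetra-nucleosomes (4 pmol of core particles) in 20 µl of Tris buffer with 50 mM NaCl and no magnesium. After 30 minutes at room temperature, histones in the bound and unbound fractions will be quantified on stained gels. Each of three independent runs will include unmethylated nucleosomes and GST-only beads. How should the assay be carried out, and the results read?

I'm imagining a misleading ranking with clean GST-only and unmethylated controls. Could GST dimerisation be responsible? GST-only beads wouldn't reveal added avidity. But full-length HP1 already dimerises through its chromoshadow domain, and the beads already display many copies close together. Both isoforms carry the same tag in the same position, so it would have to affect them very differently to reverse a clear difference. That seems unlikely, although I wouldn't convert capture into a solution affinity.

What about the buffer? At 50 mM NaCl without magnesium, the arrays will be fairly open and electrostatic contacts strong. HP1α's more basic hinge can grip linker DNA and supplement its weak methyl-lysine binding, while HP1γ gets less of that help. This could produce a large difference, but it is a real property of the proteins under these conditions, and the unmethylated arrays show how much capture is independent of the mark. It would mislead me only if I took weak HP1γ capture to mean that it cannot recognise H3K9me3.

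I'd therefore run it as planned, confirming equal loading of intact fusions and using equally saturated arrays. The mixture is nominally 4 µM HP1 and 0.2 µM core particles, so bait is in ample excess. I'd keep bead volumes equal and gently suspended for the 30 minutes, spin briefly, save the supernatant, wash quickly and identically in binding buffer, and elute in SDS. I'd run equivalent portions of input, unbound, wash and bound material, quantifying histone bands clear of fusion fragments within the stain's linear range.

For each isoform, I'd report bound histone as a fraction of total recovered, check recovery against input and subtract GST-only background. Methylated minus unmethylated capture gives the mark-dependent component, while equal capture above background indicates mark-independent binding. I expect clear methyl preference from HP1α and weaker capture by HP1γ, possibly near background, and I'd report that as a comparison of these preparations on open tetra-nucleosomes.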